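Anyone imaging yeast would take normal delivery of proteins to peroxisomes as evidence that a mutation is harmless. But the carrier Pex7 is present in such excess that faulty transport can keep up. Lowering the carrier exposes the defect.

An embryologist might likewise decide that sea urchin skeletal genes don't need β-catenin, since they switch on when its synthesis is blocked just after fertilization. In fact, the little already made is sufficient. Both tests are satisfied by a fraction of normal activity.

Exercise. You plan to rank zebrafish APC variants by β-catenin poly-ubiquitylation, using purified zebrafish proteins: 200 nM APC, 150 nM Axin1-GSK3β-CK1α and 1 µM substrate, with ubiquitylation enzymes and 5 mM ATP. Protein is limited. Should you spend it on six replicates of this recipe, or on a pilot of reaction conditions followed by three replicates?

Solution. Ask whether something is abundant enough to sustain the output without the part being tested. The kinase complex is the candidate, resembling the spare carrier and the protein already made. In the established purified assay, it modifies so much substrate alone that APC variants look alike. The fish proteins may do the same, understating APC's role however often you repeat the experiment.

Choose the pilot, and use it to test partial GSK3 inhibition. Unlike the embryologist, you must leave some activity. Run wild type and no APC with 0 to 20 µM CHIR-99021, sampling at 15, 30 and 60 minutes. About 5 µM for 30 minutes gives a sixfold window in the established assay, but the fish optimum is unknown. Unless the uninhibited window is already wide, give every comparison tube the dose that maximizes the ratio while leaving a measurable baseline and unused substrate.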